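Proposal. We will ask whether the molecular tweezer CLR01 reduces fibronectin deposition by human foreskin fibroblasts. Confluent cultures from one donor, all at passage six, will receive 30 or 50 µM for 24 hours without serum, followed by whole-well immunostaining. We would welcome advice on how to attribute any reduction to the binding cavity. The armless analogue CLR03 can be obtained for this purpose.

Review. Variation with donor and culture age would ordinarily be my first query, but you hold both constant. My concern is that attribution will require dosing other cells with something presumed idle. If that substance drives the measurement the same way by another route, part of the real effect is written off as background.

Migration assays in collagen droplets show the pattern. With equal attractant inside and outside, immune cells can still creep outward, perhaps because collagen takes up attractant and leaves a gradient. Calling this zero undervalues the response to a real gradient.

In your assay, an analogue that harmed cells would leave less fibronectin in the well. Both compounds would seem to inhibit, and you could wrongly decide that the cavity is irrelevant.

CLR03 does impair MTT viability above about 16.7 µM under your conditions, although CLR01 does not at 50 µM. The evidence on onset is thin, so regard 30 µM as suspect. Please budget for a viability titration of each compound at your density, including nuclear counts, with a preset cutoff of 90% of vehicle. Add equal-dose comparisons where both pass, provisionally 5 and 15 µM. Above CLR03's limit, compare CLR01 with vehicle and make no claim about the cavity.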